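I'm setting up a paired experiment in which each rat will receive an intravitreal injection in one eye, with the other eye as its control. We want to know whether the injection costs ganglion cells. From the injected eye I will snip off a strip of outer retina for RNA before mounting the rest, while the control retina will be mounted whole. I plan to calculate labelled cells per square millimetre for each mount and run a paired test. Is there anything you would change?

I would change the area you measure. Pairing controls for differences between rats, but your strip will remove cell-poor tissue from the injected side every time. In rat retina, that raises mean density even when the injection does nothing. Omitting the outer 30% adds nearly a fifth, and a smaller strip pushes in the same direction. Equal densities would therefore be poor evidence of safety.

Mark the superior pole of both eyes, and always take the strip from the same place. Mirror the left-eye maps so that nasal and temporal correspond, then line up all the maps on the optic disc. Close the relief cuts by grouping pixels into 1 µm rings, ordering them by angle from superior and discarding the empty ones. Build one mask from the area present in every mount, which removes the strip's location from the controls too.

Calculate injected minus control density inside that mask for each rat, and run your paired test on those differences. List the whole-mount values as well, and confine your conclusion to the retina inside the mask.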